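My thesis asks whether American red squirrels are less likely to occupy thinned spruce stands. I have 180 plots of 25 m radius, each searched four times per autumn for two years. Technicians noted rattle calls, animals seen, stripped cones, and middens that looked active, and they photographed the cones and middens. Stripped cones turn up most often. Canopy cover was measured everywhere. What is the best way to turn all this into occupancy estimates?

Fit an occupancy model in which every sign has its own true and false detection probabilities, anchored by the individual observations you can be sure of. A neighbor's rattle is easily placed inside a plot this small, and cone debris outlasts the squirrel that left it. Counting any sign as presence could make vacant thinned plots look inhabited and hide the effect you are studying.

Begin by writing confirmation rules and applying them to your notes. A clear sighting inside the plot qualifies. A midden with green cones added since the previous visit could too, as could stripped cones that are still green and wet, provided no other local animal leaves the same remains. Other apparently fresh cones, middens, and rattles are ambiguous. Weathered debris and calls not clearly inside get zeros. Keep the ambiguous cones, because dropping your commonest sign sacrifices much of your detection.

Then tabulate a yes or no for each sign and grade on each search. Give each plot one state per autumn, z ~ Bernoulli(ψ), with logit(ψ) depending on thinning and year. Model the records as y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where p_s applies to occupied plots and f_s to empty ones. Hold f at zero for confirming records, forcing z = 1. Those plots reveal how often ambiguous signs appear when squirrels are present, so the error rates become estimable. Expect this to matter much more than merely separating signs.

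Give each sign lean logistic regressions for p and f, such as wind for rattles. Sample by MCMC and compare each sign's observed records with posterior simulations. Summarize detection per search as 1−∏(1−p_s) and false detection as 1−∏(1−f_s).

Finally, rerun with signs pooled, with no false detections, and with wet cones demoted to ambiguous, watching occupancy and the thinning coefficient. The cone rule rests on judgment, and the model takes confirmations as infallible. It also assumes independent signs given occupancy, so do not score one midden as stripped cones too. With few confirmed plots, cut covariates and see whether the priors drive f. Estimate the rates locally, since they may not transfer between forests.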